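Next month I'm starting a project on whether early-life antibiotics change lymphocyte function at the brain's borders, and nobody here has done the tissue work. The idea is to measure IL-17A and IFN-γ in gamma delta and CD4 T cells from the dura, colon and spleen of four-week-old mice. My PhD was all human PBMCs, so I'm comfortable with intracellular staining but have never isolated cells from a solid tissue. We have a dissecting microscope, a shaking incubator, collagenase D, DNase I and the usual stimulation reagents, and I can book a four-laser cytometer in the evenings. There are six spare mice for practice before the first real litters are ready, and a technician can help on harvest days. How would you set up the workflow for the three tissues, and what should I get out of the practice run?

I'd have the technician start the colons while you do the duras and spleens, then stimulate everything together, fix, and acquire the next evening. Perfuse with cold PBS and start with four mice per day.

Open and wash the colon, then shake twice for 15 minutes at 37°C in calcium-free HBSS with 5 mM EDTA. Rinse well, since EDTA inhibits collagenase, mince, and digest for 30 to 40 minutes in 1 mg/mL collagenase D with 0.1 mg/mL DNase. Add a 40/80% Percoll gradient only if debris is heavy. Mash the spleen and lyse red cells. Filter both at 70 µm. Peel the dura from the skullcap, keeping the sinuses, and leave it whole, since its cells tend to survive stimulation better before digestion. Remember that difference when comparing organs.

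Stimulate for four hours with 50 ng/mL PMA, 500 ng/mL ionomycin and brefeldin. Then digest the dura for 20 to 30 minutes in the same enzyme mix plus brefeldin, add back any cells spun from its stimulation medium, and filter. Use Fc block, and stain for viability, CD45, CD3, TCRβ, TCRγδ, CD4, CD8 and both cytokines, keeping unstimulated controls.

Use two practice mice to learn the dissections and compare digested with untreated spleen for epitope loss. Use the other four, ideally four weeks old, for a timed rehearsal. Digest two of those duras before stimulating as a rough check, since the gain from leaving them whole is uncertain. Aim for over 70% viability and, above all, count dural T cells, which are sparse at that age. If either subset gives fewer than about 200 events, pool within litters. Antibiotic effects cluster by litter, so plan several litters per group.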